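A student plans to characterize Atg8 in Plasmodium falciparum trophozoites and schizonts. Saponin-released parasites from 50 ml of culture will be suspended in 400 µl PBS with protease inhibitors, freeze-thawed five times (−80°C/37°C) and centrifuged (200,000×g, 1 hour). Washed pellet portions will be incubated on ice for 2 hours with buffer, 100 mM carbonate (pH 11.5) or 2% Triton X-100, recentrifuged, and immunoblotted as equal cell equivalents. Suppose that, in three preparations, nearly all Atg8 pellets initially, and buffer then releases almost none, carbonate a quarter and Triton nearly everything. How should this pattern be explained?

Pelleting alone could mean membrane binding, aggregation or entrapment, so your extractions have to separate these. Unbroken parasites or resealed vesicles could carry soluble Atg8 down and release it in Triton. To explain your result, though, nearly all the cytosol would have to remain enclosed after five freeze-thaw cycles and a wash. Carbonate also opens vesicles and should release most trapped protein, yet three quarters stays behind. Entrapment is therefore unlikely to contribute much, and reprobing for a soluble cytosolic protein would confirm that.

An aggregate or cytoskeletal complex would also sediment, but would generally stay insoluble in cold Triton. Almost complete release points to a dependence on lipid.

You can read this as Atg8 being predominantly and tightly membrane-associated at these stages. Carbonate strips most peripheral proteins, so Atg8 is behaving like an integral or lipid-anchored protein. Since it has no transmembrane segment, the likeliest explanation is conjugation of its C-terminal glycine to phosphatidylethanolamine. The quarter released could be a loosely bound pool or partial extraction of the lipidated form, so it needn't mean that 25% is unconjugated. Identifying the anchor itself would take mass spectrometry, supported by a glycine mutant.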